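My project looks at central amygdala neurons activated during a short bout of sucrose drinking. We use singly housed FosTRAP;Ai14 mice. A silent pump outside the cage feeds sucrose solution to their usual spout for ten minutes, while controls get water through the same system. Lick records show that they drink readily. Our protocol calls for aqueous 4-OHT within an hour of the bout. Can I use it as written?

You can. Early dosing causes trouble in this nucleus when the stimulus comes with restraint and a puncture. With formalin, people wait roughly five hours so that the lasting pain signal stands clear of that disturbance. Your animals drink voluntarily from a familiar spout, so that source of labeling is absent, and postponing would risk losing the short drinking response. Dose within the hour as planned. Habituate the mice to handling, give water controls the same 4-OHT injection at the same time, and compare labeled densities across animals.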